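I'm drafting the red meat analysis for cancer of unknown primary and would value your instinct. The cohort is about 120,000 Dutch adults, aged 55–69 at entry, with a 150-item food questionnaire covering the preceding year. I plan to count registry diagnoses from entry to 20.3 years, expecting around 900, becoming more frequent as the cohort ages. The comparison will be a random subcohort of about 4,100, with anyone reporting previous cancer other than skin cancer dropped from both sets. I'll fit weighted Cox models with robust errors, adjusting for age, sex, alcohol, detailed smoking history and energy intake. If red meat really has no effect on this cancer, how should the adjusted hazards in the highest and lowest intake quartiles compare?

They should be about equal, with a hazard ratio near 1.0. With 900 cases, I'd expect a 95% interval of roughly 0.8 to 1.25 around an estimate of one.

Could an undiagnosed cancer have changed what people ate before entry? It could for a few, but cancer of unknown primary usually declares itself within months of causing symptoms, so this mainly concerns diagnoses in the first year or two. Those would be under a tenth of your cases even at a constant rate, and fewer as diagnoses rise with age. Only some would have changed their diet, which is too few to move a twenty-year estimate appreciably. I'd proceed as planned.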